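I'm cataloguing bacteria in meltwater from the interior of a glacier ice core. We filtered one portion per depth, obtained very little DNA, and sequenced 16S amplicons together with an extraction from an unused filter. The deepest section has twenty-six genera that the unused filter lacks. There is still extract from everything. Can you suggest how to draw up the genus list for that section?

Some of those twenty-six could be reagent DNA, which at a copy or less per reaction reaches tubes unpredictably. Amplify the unused filter's extract in five separate reactions. If one contaminant dominates throughout, find its read share in the deep section itself. Keep genera exceeding that share, and drop those under roughly a fifth of it. Mark those between as probable only if no blank reaction contains them. If there is no consistent dominant contaminant to compare against, amplify the ice extract in replicate and list only repeatable genera that the controls leave unexplained.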